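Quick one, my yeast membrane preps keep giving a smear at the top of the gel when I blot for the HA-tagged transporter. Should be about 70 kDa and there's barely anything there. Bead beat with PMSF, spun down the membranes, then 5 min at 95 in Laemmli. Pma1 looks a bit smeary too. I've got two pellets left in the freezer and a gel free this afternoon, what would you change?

Skip the 95°C step. Multipass membrane proteins often aggregate when boiled and stick at the top of the gel, and the smeary Pma1 fits that.

Thaw one pellet on ice and resuspend it thoroughly in a little cold buffer with protease inhibitors before adding Laemmli, to a final 2% SDS and 50 to 100 mM fresh DTT. Split it three ways: 37°C for 15 minutes, the same with 6 to 8 M urea, and 95°C for five minutes as the comparison. Spin for two minutes at room temperature and load about 10 to 20 µg of each supernatant. Leave the stacking gel on for transfer so you can see anything stuck there, and save the second pellet.

If boiling was the problem, both HA and Pma1 (about 100 kDa) should sharpen in the 37°C lanes. Your transporter may run nearer 55 to 65 kDa, which is normal for hydrophobic proteins. If only the urea lane looks good, use that buffer from now on, and never boil it.

If Pma1 sharpens but HA still smears, try the second pellet with more sample buffer at room temperature for 30 minutes, and treat a portion with Endo H to check for glycosylation. A persistent ladder above the main band could be ubiquitination, in which case try shorter or weaker expression next time.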